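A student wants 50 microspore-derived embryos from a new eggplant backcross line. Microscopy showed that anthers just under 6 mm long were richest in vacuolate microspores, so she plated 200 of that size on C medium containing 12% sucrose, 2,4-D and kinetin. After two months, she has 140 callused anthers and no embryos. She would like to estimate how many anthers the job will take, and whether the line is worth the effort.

A hasty calculation would conclude that this line needs thousands of anthers or is hopeless. Either verdict assumes that embryo yield belongs to the line alone.

Expected embryos equal N × y, where N is anthers plated and y is normal embryos per anther. To contribute to y, an anther must contain suitably staged microspores, stay alive, and develop embryos. Microscopy supports the first condition, and abundant callus shows that tissue survives. The third depends on the medium as well as the genotype. If C medium favours callus so strongly that y is near zero, raising N achieves little.

She should therefore try to change y. An auxin-free mix of 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite can give such lines embryos within a month. She should run it beside C, with three 15-anther replicates each, using eight days at 35 °C in darkness before lighting at 25 °C. Support is limited to one family, so she must measure y herself, excluding callus and abnormal or albino structures. Then N = 50 / y.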